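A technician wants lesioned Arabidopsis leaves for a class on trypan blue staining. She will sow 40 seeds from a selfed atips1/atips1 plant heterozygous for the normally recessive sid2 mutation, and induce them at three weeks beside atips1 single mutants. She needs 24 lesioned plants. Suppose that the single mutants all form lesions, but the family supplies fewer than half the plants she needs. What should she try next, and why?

Model answer: Her sowing assumes that carriers of a recessive allele will resemble non-carriers in a new genetic background. Dominance, however, belongs to a particular trait in a particular background. Where an outcome requires a signal to exceed some level, even the modest reduction in a carrier may prevent it.

That is probably what happens with salicylic acid and cell death here. She would be expecting 30 lesioned plants, but should expect ten, since one defective SID2 copy suppresses atips1 lesions. Blaming the lamps would waste another sowing, and the controls already show that induction works.

She should first test her counts against both 3:1 and 1:3, and genotype plants of each appearance. Dominant suppression predicts three clean plants per lesioned one, with heterozygotes making up two thirds of the clean group and absent from the lesioned group. If that is confirmed, she should keep the same conditions and raise about 140 plants, plus an allowance for germination, to be reasonably sure of 24. Alternatively, she can sow atips1 single mutants, or seed from lesioned plants confirmed to have two functional SID2 copies.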